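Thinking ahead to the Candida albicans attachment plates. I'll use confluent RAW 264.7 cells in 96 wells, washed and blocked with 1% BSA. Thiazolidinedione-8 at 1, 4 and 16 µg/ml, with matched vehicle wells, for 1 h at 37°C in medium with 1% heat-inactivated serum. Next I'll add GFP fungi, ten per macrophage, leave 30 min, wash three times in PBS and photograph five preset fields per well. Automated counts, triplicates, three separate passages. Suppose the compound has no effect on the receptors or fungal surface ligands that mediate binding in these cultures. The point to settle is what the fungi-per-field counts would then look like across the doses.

The counts should be essentially flat, with 1, 4 and 16 µg/ml all near 100% of matched vehicle. Every well gets the same confluent monolayer, inoculum, contact time and washes, so unchanged receptors and ligands should retain about the same number of fungi.

Losing macrophages would lower fungi per field without any change in binding, but they would have to die and wash off within about 90 minutes. Candida kills macrophages mainly after hours of hyphal growth. At 30 minutes it has barely begun germinating, and the vehicle wells get the same challenge anyway. The compound, alone or with the fungus, would have to be rapidly lytic or strip the monolayer. That is unlikely with so brief an exposure at these modest doses, and gaps in a confluent sheet would be obvious at the microscope.

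I expect ordinary scatter among fields and triplicates, and perhaps different absolute counts between passages, but no consistent dose trend once each passage is expressed relative to its own vehicle wells.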